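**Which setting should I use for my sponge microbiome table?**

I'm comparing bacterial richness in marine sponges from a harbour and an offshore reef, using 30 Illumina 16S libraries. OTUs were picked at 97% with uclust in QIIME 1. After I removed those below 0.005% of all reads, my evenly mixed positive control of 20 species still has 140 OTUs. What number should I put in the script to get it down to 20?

The common move is to keep increasing the minimum abundance until the control looks right, but that can erase real sponge symbionts. Your control has no rare members to lose, while the sponges probably have many.

A sevenfold excess calls for different processing. Check that the 20 species are there, then align portions of the extras against them. Mixed parentage means chimeras, and matches to your sponge libraries suggest contamination. The foreign reads also give you a rough leakage rate, which tells you how far to distrust trace detections.

Next, remove PhiX and other non-16S reads and redo the analysis in UPARSE, mothur or a denoiser such as DADA2. These usually generate far fewer false taxa than uclust.

Drop singletons and doubletons, and start again from 0.00005 × total reads. That figure is just customary, so count what each sponge retains at higher and lower values, with sites concealed. Reduce it if convincing OTUs concentrated in a few sponges are lost. Then rarefy and see whether the harbour and reef differ consistently across those values.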